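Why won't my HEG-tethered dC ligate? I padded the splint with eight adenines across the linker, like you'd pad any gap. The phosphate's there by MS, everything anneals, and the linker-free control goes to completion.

The eight adenines are very likely the cause. HEG is a short, floppy tether that typically spans about 19 Å, while eight adenines stack into a much longer, stiff segment that probably holds the nick beyond your lone dC's reach. The rest of the construct would still anneal normally.

- Replace the adenines with two thymidines, which match HEG's span, and compare three and four alongside your current splint. Thymidines can loop out some excess length, but eight is too many even for them. Don't omit the padding altogether, as that also ligates poorly.
- Check that the splint has a G opposite the dC, directly beside the base that pairs with the other strand's end. Any padding between those positions leaves a gap.
- Expect slow ligation even with a good splint, because the ligase has little duplex to grip on that side. Start with 3.3 µM substrate, 4 µM T4 DNA ligase and 1.25 equivalents each of splint and acceptor at 20°C, and sample at one hour, six hours and overnight.
- Keep ATP at or below 33 µM, since the 1 mM in standard buffer can strand the adenylated intermediate.

Run the panel on a denaturing gel, where rescue by thymidines would implicate the padding. If MS shows the phosphorylated strand gaining 329 Da, it is being adenylated but not sealed, so try dropping ATP to 10 µM or incubating longer.

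If every splint fails, add six to ten paired nucleotides between the HEG and the junction, or use click chemistry if you can accept an unnatural linkage.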